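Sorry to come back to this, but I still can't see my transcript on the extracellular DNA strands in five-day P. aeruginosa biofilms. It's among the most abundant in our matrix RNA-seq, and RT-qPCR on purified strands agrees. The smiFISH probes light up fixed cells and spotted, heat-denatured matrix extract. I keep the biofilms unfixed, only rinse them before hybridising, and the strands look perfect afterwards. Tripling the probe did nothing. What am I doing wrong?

Probably all you're missing is a partial DNase I digestion. RNA in native strands is shielded by the DNA it's bound to, probably as hybrids, which heating would have opened in your extract. Extra probe wouldn't overcome that.

Treat unfixed biofilms with 0, 0.02, 0.05 and 0.1 mg/ml RNase-free DNase I for 30 minutes at 37°C in buffer containing magnesium and calcium, then rinse and hybridise. Batches vary and too much destroys the strands, so choose the lowest dose giving clear signal on continuous ones.

Digest scrambled and sense-strand controls identically, because exposed DNA contains your gene too. RNase controls can mislead, as A can spare shielded RNA and H can dissolve the strands.

If that fails:

1. To open base pairing, heat with probe in 50% formamide and 2× SSC at 75°C for five minutes, then hybridise with fresh probe in your usual buffer. Include a duplicate fixed in 4% PFA for 15 minutes, since melting may release the RNA.
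2. To remove masking protein, fix, then give proteinase K at 1 to 5 µg/ml for five minutes, with and without heating.
3. To check for RNA loss, compare strands by RT-qPCR before and after mock hybridisation. If levels fall, fix before rinsing and add RNase inhibitor.

For a quick check, spot never-heated matrix beside a heated aliquot. Signal only after heating supports masking.

If all stay dark, the transcript may be fragmented or thinly spread, and I'd move to HCR amplification.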